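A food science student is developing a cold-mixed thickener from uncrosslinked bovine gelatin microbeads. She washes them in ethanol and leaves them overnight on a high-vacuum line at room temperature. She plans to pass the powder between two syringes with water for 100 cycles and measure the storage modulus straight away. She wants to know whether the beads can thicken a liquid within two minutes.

**Why might her test undersell the beads?**
High vacuum can slow wetting even without heat. Shear bonds hydrated surfaces, so her early strokes would probably be wasted.

**What should she do instead?**
She should air-dry new beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Her existing powder needs an hour in water before mixing.

**How can she tell whether this applies to bovine gelatin?**
The evidence covers one porcine gelatin, so she should mix soaked and unsoaked portions identically. Stiffer gels after soaking indicate that hydration was limiting.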